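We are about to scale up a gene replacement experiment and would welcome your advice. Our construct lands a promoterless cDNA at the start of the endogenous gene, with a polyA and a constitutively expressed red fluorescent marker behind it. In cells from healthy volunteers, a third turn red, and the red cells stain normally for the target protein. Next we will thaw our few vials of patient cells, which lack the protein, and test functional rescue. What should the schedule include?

A marker with its own promoter records the presence of donor DNA and says nothing about expression of the neighboring cDNA. Your staining does not close that gap, because residual wild-type protein can hide failure. The marker's promoter may even silence the cDNA across the polyA. This rests on little evidence and varies by locus, so schedule a pilot.

First, edit a knockout line or a small patient aliquot. Alongside your donor, test one carrying cDNA without a stop codon, P2A, marker, WPRE and polyA, with no internal promoter. That is my preferred design wherever the gene is active, because one transcript makes both proteins.

Second, stain for the target, including healthy, unedited and donor-only controls. Choose a donor that gives healthy intensity and whose background-corrected protein-positive fraction, divided by its red fraction, is near one.

Third, investigate any low ratio by junction PCR, with one primer outside the homology arm. Drop a donor that integrates well without making protein.

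Finally, test function in bulk and red cells. Cell-intrinsic rescue in bulk should roughly follow the corrected fraction.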